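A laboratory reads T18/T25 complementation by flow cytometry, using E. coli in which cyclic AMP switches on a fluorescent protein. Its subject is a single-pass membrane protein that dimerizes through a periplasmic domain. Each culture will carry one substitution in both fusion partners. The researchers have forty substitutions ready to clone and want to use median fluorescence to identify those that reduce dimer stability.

Fluorescence depends on how much fusion protein is paired. For a simple dimer with total subunit concentration C and dissociation constant K, the paired fraction f obeys:

f/(1 − f)² = 2C/K.

When C is 1,000 times K, a tenfold loss of affinity moves f only from about 0.98 to 0.93. When C equals K, the same loss moves it from 0.5 to about 0.15. Confinement to a membrane raises effective concentration, so full-length mutants can all look bright, however precise the cytometer. Periplasmic partners could also bridge them.

Both possibilities lead to the same design. Remove the tail and transmembrane helix, place each tag before the complete periplasmic region, and supply no signal peptide, so that it remains cytoplasmic. Require strong wild-type fluorescence over empty vectors, then compare mutants in this format and immunoblot the dim ones.

These mechanisms are hypotheses, and practical support is limited to plate assays on one protein. Test selected calls by crosslinking the native-length protein. The design fails if pairing depends on the anchor or folding requires periplasmic disulfides or cofactors.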